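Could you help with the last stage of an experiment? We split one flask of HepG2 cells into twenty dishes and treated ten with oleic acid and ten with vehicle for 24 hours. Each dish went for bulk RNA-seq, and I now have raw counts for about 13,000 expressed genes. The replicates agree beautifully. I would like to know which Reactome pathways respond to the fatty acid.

That close agreement affects which test you can trust. With ten dishes per group, you would normally run gene-set enrichment analysis (GSEA) with phenotype permutation, but very similar replicates can make it report false pathways.

GSEA scores genes by signal-to-noise ratio, SNR = (μ1 − μ2)/(σ1 + σ2), using group means and standard deviations. Count variance is μ + αμ², where α is the dispersion. When α is small, the same fold change scores higher in abundant genes, and a few of these can carry a whole pathway. Shuffling labels erases their extreme scores from the null distribution, so the pathway looks enriched without any excess of changed genes.

Here is my plan, in which the first two steps decide the rest.

1. Estimate gene dispersions from your raw counts with edgeR. Values around 0.01 or lower are a strong warning. Cell lines often fall between that and roughly 0.1, where the plot below should decide.
2. Normalize by median of ratios and compute SNR. Sort genes by mean count and draw an SNR boxplot for every 1,000 genes. Steadily widening boxes indicate bias. Widening only below a few tens of reads is normal.
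3. If you see bias, give preranked GSEA all 13,000 genes, ordered by signed SNR. Use gene-set permutation and the classic, unweighted statistic, which depends only on ranks.
4. If the spread is flat and most dispersions exceed 0.1, keep phenotype permutation.
5. Inspect each hit's leading edge, the genes driving its score, for reliance on a few abundant transcripts. Also run random sets of matching sizes. Almost none should reach a false discovery rate below 0.05.
6. Cross-check key pathways with camera, a competitive test that allows for correlation between genes. Correlation inflates significance under gene-set permutation, and random sets will not expose it. Which permutation type controls errors better overall is still unsettled.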